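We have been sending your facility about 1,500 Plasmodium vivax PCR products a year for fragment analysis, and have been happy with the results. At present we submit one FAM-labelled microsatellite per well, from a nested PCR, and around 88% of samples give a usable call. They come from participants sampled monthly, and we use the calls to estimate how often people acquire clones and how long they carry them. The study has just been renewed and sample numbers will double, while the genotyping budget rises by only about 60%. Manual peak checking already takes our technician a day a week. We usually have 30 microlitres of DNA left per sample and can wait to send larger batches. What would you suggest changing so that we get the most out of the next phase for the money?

I would pool three or four differently labelled products per well. You need to cut the cost per sample by 20%, and capillary runs are usually charged per well. If you type several markers, give each its own dye. If you type only one, use the dyes to distinguish samples.

Keep your nested PCR and relabel the inner primers with FAM, VIC, NED and PET, running against LIZ 500 or 600. First compare about 48 previous samples singly and pooled, including weak and mixed infections. Dyes shift apparent sizes, so keep each participant's marker in one colour, and dilute products to avoid pull-up being called as extra clones.

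Send full 96-well plates with positive and negative controls, storing products frozen and dark. Set automatic bins and stutter filters using your existing calls, so your technician reviews only flagged traces.

Your 88% call rate is respectable, so spend the savings on duplicating 10 to 15% of samples. This measures how often clones are missed, which otherwise inflates acquisition and shortens apparent carriage. If you model relapses from a single marker, treat blood-stage duration as a probable lower bound, because the model can split long infections into short ones joined by relapses. Extra markers may help, but check by simulation before paying for them.

Amplicon sequencing is the main alternative, and deserves a quote because you can batch. It resolves minority clones better and removes peak checking, but needs bioinformatics and a bridging comparison. I would switch only if mixed infections are common and continuity with phase one is secondary. Reserve 10 microlitres of DNA for that possibility.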